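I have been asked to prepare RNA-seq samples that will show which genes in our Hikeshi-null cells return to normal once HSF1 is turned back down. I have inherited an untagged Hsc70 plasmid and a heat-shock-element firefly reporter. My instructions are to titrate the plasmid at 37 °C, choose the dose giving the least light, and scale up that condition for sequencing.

First I need the chaperone to reach HSF1. With Hikeshi gone, extra Hsc70 will mostly accumulate outside the nucleus, where it might preserve luciferase and brighten my wells. The dimmest condition could simply be the one with the least plasmid, and I would sequence cells that were never rescued. I will add a classical nuclear localization signal, verify entry by staining, and titrate that construct beside the original, with Hikeshi add-back as a separate rescue. Only a dose that lowers both light and HSPA1A mRNA goes for sequencing.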